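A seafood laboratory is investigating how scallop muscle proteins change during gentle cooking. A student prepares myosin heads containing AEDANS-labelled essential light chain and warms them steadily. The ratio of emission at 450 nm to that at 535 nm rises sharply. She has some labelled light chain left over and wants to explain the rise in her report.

**1. Does the rise show that cooking buries the dye in aggregates?**

No. It shows bluer emission, which can also arise when the light chain leaves the heavy chain. The detached chain supplies its own surroundings for the dye, and these may be less polar than those in the complex.

**2. Which measurement should come first?**

She should excite unheated leftover chain and unheated labelled heads at 365 nm in the same buffer and overlay their spectra. A bluer free chain predicts a rising ratio on release. An identical or redder one means that release alone cannot explain her result. Evidence from other myosin is too sparse to predict the direction in scallop.

**3. If the free chain is bluer, how can she complete the assignment?**

She should confirm that it gives no step when heated alone, and use gels to see whether it stays soluble when heated heavy chain pellets. Calorimetry at the same heating rate can help connect the step with regulatory-domain melting. Agreement indicates probable release accompanying unfolding, without establishing their order.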